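A parasitologist who gets a clean sequence from lizard blood naturally assumes that it holds one parasite. However, common primers for Hepatozoon preferentially copy relatives such as Schellackia in mixed infections. The preferred product swamps the trace, and Hepatozoon goes uncounted. More broadly, how abundant something looks after shared amplification depends on what else was in the tube.

**Exercise**

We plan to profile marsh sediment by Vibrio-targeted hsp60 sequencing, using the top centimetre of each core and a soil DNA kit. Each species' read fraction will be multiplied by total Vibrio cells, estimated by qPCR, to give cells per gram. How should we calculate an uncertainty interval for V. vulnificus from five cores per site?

**Solution**

The read fraction comes from templates competing for primers, as the two parasites do. Any preference acts in every core, so an interval based on their scatter could be centred on the wrong value. Unlike the parasitologist, we need quantities, and a second test for presence will not suffice.

The likely counterparts of Schellackia are V. vulnificus and V. cholerae. In defined mixtures, either can read a little over twice its share when it forms a tenth of cells, perhaps owing to primer affinity and an hsp60 copy on each chromosome. Cells per gram would inherit that excess. The evidence is slim, and for sediment this remains a suspicion.

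Test it by seeding sediment free of Vibrio DNA with even and uneven mixtures of counted cells. From the even mixture, calculate efficiencies, e = read share / cell share. Correct field read shares r using p_i = (r_i/e_i) / Σ(r_j/e_j), and only then multiply by the total. Build the interval from core variation, qPCR error, the errors left in the corrected uneven mixtures, and a range of efficiencies for uncalibrated species.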